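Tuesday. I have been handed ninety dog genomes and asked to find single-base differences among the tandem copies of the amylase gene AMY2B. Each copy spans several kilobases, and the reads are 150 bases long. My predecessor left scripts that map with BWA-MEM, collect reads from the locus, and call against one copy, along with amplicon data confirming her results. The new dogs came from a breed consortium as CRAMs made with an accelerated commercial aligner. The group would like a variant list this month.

I am tempted to enter her scripts at the collection step, since everything gets realigned anyway. But only collected reads get realigned. The consortium's aligner has already decided which reads belong here and which belong to related amylase sequences. Anything it placed elsewhere stays lost, and anything wrongly placed here could pass for a variant in a few copies. Her amplicons vouch for her whole pipeline, including its first mapping, and a vendor's claim of BWA equivalence cannot extend that.

So my order of work is this:

1. I will decode the CRAMs with the consortium's reference, group all reads by name, and write paired FASTQ. Converting only the locus would preserve their selection.
2. I will remap to the whole genome with her exact aligner, version, options, and reference.
3. I will extract within strict boundaries, keep multimappers, realign to one copy, and call.

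I do not know how large the effect is in dogs. I can process a subset both ways, and only matching calls would justify skipping the remapping. I will also check some new dogs by amplicon before quoting any accuracy.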